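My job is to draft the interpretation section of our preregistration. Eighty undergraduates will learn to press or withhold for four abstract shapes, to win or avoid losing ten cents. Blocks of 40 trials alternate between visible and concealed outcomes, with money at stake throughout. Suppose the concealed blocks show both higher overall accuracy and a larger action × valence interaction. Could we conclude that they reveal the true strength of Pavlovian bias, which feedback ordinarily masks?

That reading treats taking something away as a way of observing without interfering. But a person deprived of information is in a new situation and may behave accordingly. If the measure is a contrast among several conditions, even a general change of strategy can move it, provided one condition resists the change.

For us the resistant condition would be go-to-win, which often sits near ceiling. Someone who becomes reluctant to press might still press for a likely reward while holding back elsewhere. Nogo gains could outweigh go losses, giving better accuracy and a larger interaction with no stronger Pavlovian influence. Alternatively, concealment might lower perceived control and really give the cues more sway. In neither case would we have uncovered a strength that was there all along.

So I'll write that withholding feedback is expected to increase measured bias, tentatively by about two fifths, mainly through less pressing for loss cues, and that accuracy may improve too. We'll report the change in each of the four conditions, overall accuracy, and go minus nogo accuracy. A trial-level logistic refit should show whether the increase depends on the percentage scale. Any claim about mechanism will wait for control ratings and a comparison of models in which go bias, Pavlovian weight or both vary by block type.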